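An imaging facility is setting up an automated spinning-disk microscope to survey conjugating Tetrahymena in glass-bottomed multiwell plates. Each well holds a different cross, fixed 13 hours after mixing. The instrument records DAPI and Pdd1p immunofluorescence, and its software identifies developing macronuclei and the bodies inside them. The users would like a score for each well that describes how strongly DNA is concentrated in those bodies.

Most people would first divide body DAPI intensity by nucleoplasmic DAPI intensity. To see what that measures, write mean intensity approximately as I = B + kC, where B is background, C is DNA concentration and k is signal per unit DNA. For bodies (b) and nucleoplasm (n), it follows that

R = (Ib − B) / (In − B) = (kb/kn)(Cb/Cn).

Thus R equals the concentration ratio only when labeling efficiencies match. These bodies are DAPI-dim but stain intensely with anti-DNA antibody, so DAPI's kb/kn is probably small enough to disguise enrichment as loss. Its value and cause are unknown, and another dye might behave similarly.

The score should therefore come from a sequence-independent antibody against double-stranded DNA, raised in a different host from anti-Pdd1p and titrated to stable contrast. Segment bodies by Pdd1p in single planes, fill holes in nuclear masks, and report R for both labels from identical regions.

Include DNase, RNase and antibody-omission wells, and confirm by in situ hybridization that an eliminated repeat occupies the bodies. The antibody has its own k, and the evidence is qualitative, so scores represent relative staining.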